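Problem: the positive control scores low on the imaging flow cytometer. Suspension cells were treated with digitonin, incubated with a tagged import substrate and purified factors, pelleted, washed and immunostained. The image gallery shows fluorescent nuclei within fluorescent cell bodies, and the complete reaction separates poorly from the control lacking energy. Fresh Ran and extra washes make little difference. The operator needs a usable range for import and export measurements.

Likely cause: Substrate has adhered to what remains of the cytoplasm. The instrument counts it as cargo that failed to enter, or that has already left, the nucleus. Fresh factors do not address this, and the bound protein can withstand washing.

Remedy: Run the transport reaction in 0.01% Triton X-100. Detergent is usually avoided for the envelope's sake, yet at this concentration nuclei can still concentrate cargo and keep antibodies out. A routine 1 mg/mL of BSA is not a dependable replacement.

1. Wash the cells after digitonin, and prepare an intermediate Triton stock for accurate pipetting.
2. Resuspend in transport buffer containing 0.01% Triton, 2 µM Ran, an energy-regenerating system, and substrate, importin β1 and NTF2 at 1 µM each. Classical signals also require importin α.
3. Allow 60 minutes at room temperature before washing and fixing.
4. For export, move washed, unfixed cells into 0.1 µM CRM1, 1 µM Ran, 1 µM RanBP1, energy and 0.01% Triton. Fix aliquots over time.
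5. Analyze no fewer than 30 focused cells per sample. Report import as nuclear over cytoplasmic intensity, and export as the decline in nuclear cargo over DNA signal.

Verification: Carry spare tubes through the entire procedure, including spins, and stain for PARP in detergent-free buffer. Assay nuclei must be negative and a 0.25% Triton tube positive. That only tests molecules around 150 kDa, so add a dextran matched to the substrate's size. Check that uptake fails without receptors or energy and that loaded nuclei hold their cargo without export factors.

Limits: Evidence for the additive is sparse, and suspension cells need their own validation. Acquire unblocked, 1% BSA and Triton samples with the same settings and masks, then select the intact preparation with the dimmest cytoplasm. If leakage appears, lower the dose or use 1% BSA. Recheck before incubating longer or warmer. Leave Triton out of membrane protein or passive permeability work.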